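Soaking germinated gourd seeds in bacteria that carry a silencing construct is meant to switch off a gene in the seedlings. Success rises with bacterial density at first, then drops steeply by the density customary for treating leaves. Overload possibly stresses the plants or triggers their defences.

What generalises is the shape of the response. An input can be essential and still be supplied too generously.

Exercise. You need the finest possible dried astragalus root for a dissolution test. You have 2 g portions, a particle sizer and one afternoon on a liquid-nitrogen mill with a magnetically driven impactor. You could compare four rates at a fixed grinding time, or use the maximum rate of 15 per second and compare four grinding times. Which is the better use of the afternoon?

Solution. The second plan takes the highest intensity on trust. If the response has a hump, all later refinement then takes place on its far side. Impactor rate is the counterpart of bacterial density, and fineness of silencing success. You could obtain a convincing plateau and mistake it for the best that the mill can do.

Choose the first plan. The seeds cannot tell us whether time compensates for an excessive rate, but in this kind of mill it can fail to. Dried root can be twice as coarse at 15 per second as at 10, stay so through extra cycles, and eventually coarsen further. Run 8, 10, 12 and 15, each with five minutes of precooling and four 3-minute cycles, cooling for one minute between them. Select the smallest surface-weighted mean diameter, and spend any remaining time testing durations at that rate.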